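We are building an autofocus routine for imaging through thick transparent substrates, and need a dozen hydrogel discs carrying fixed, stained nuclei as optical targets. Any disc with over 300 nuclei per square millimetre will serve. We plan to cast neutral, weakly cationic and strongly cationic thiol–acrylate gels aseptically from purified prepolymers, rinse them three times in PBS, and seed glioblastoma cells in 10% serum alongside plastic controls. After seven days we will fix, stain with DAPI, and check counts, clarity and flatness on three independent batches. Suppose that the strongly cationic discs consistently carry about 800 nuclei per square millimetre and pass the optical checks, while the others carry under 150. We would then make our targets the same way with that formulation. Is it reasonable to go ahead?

Your targets only need enough visible nuclei on a clear, flat disc, so what matters is whether the pilot could pass while the production discs fail.

Strongly cationic surfaces can damage membranes, and the higher count might reflect adsorbed serum proteins or simple electrostatic sticking rather than healthy growth. That would complicate a claim about biocompatibility, but you are fixing the cells, and a stained nucleus serves your purpose however it came to be there. Similarly, leftover reagents or poor adhesion might explain the sparse discs, but you will not be using those formulations.

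A more relevant worry is that the counted objects are not usable nuclei. A cationic gel could bind DNA from dead cells and give a DAPI background. However, haze and debris look quite different from glioblastoma nuclei, and at 800 per square millimetre the average spacing is about 35 µm, which generally allows individual nuclei to be resolved. More than three fifths of the counts would have to be false to put you below your threshold.

The gels could also swell, warp or cloud, since charged networks take up water and thiol–acrylate esters slowly hydrolyse. Cells could detach during fixation and washing as well. But you assess counts, clarity and flatness after the full seven days, fixation and staining, so those effects are already included in the result. You are inspecting the finished article.

That leaves a lucky batch or a change of process at production. Three independent batches agreeing at well over twice the required density make luck an unlikely explanation, and a dozen discs made the same way introduce no meaningful change of scale.

Given those results, I would be very confident in going ahead. Make the twelve targets with the strongly cationic formulation, exactly as you made the pilot discs.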